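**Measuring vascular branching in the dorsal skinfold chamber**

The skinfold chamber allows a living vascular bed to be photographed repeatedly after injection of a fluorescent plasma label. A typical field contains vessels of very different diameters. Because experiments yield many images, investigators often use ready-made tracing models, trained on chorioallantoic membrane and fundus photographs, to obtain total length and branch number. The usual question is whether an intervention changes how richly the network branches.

Taken at face value, the output can describe a single large vessel as a highly branched network. The model may fill an unfamiliar wide lumen with short connections and mark one junction several times. Since this adds little length, branch counts can reach about ten times a manual count while length agrees and the overlay looks satisfactory. Dilation can then pass for new branching.

Validation therefore centers on the widest vessels. Begin by defining which vessels qualify, particularly whether capillaries do. Choose pilot images covering all groups and diameters, and outline regions around the thickest vessels, with a fine-vessel region for contrast. A single rater should mark junctions before seeing the overlay, since people differ in what they include.

Now examine the overlay closely along each thick vessel. A correct trace has one centerline, with junctions only where real branches depart. Loops, parallel lines and cross-links within the lumen are false. Confirm that each true fork has one marker, then search for traced artifacts and finally for omissions. Record the four kinds of error separately.

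For the same regions, calculate automated/manual. Draw Bland-Altman plots of manual minus automated against their mean, one for branches and one for length. A descending trend shows that the excess grows with the count, so no constant offset will remove it.

A ratio that is stable across groups may permit relative comparisons. Where false junctions are common or unequal between groups, trace manually at roughly twelve minutes per image, retrain the model, or adopt length once it is validated. Merging markers or filtering junctions inside wide vessels is untested and needs checking on fresh images.

The evidence is narrow, and differing treatment of capillaries may explain part of the gap, so tenfold is no correction factor. Repeat the validation for each image type. In mouse retina, for example, missed vessels may matter more.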